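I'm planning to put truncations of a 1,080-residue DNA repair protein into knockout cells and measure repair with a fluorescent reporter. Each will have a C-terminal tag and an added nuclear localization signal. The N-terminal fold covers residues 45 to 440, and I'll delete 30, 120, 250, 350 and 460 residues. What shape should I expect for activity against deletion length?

Most people would worry about deleting the nuclear import signal, but you are supplying one.

Notice instead that your series goes from an intact structure, through broken versions, to none. Such series needn't decline steadily, because a surviving part can be worse than nothing. Infected mice can fare worse without one T-cell subset than without both, for unknown reasons, although that is only a shared pattern.

Your three middle constructs keep remnants that may disable the rest. If they fail, you could wrongly declare the region essential and dismiss activity in the last as noise.

Be prepared for a dip followed by recovery, though I can't promise it. The 30-residue deletion may well work, the middle three may be dead despite normal accumulation, and the longest may regain some function. Only that last construct tests the remainder alone, so keep it whatever the others do, and add endpoints near 445 and 475. Make sure the reporter distinguishes a tenth of wild-type activity from the knockout, and confirm any rebound in independent isolates.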